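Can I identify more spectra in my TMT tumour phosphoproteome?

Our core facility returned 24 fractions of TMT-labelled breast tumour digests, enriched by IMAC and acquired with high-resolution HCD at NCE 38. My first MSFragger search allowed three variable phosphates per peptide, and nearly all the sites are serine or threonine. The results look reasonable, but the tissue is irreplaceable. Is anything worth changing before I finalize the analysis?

Yes, replace variable phosphorylation with labile mass offsets. Few phosphates stay attached at NCE 38, so your current search looks for many fragments that barely exist.

Keep your TMT settings and delete the phosphate modification. In labile mode, allow 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. The larger offsets handle two and three phosphates without any variable modification. Use delta mass localization with a fragment remainder of −18.01056, retain neutral loss removal, and specify no diagnostic or peptide remainder ions. Have the shifts reported as variable modifications, then apply Percolator and a 1% FDR filter. Place the sites using PTMProphet's lability mode, without the phosphoric acid neutral loss.

You might gain close to a third more spectra, though perhaps only a tenth more distinct phosphopeptides. Resist keeping variable phosphate as insurance. With TMT at this energy, that combination tends to trail offsets alone by a few percent, and it takes gentler fragmentation, around NCE 25, to make it competitive. The evidence for these sizes is narrow, so confirm them on a couple of fractions.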